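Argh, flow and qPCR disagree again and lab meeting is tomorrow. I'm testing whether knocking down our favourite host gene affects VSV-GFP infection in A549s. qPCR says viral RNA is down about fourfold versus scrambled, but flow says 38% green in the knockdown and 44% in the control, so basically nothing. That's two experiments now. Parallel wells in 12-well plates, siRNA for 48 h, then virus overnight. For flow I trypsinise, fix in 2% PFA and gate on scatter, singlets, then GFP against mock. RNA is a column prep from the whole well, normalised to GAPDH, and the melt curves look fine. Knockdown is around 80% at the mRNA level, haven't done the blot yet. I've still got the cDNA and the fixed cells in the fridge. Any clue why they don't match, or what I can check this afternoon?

Both could be right. Percent green counts infected cells, while qPCR also reflects RNA per cell, so the knockdown may reduce replication while cells still clear your gate.

1. Compare median GFP within the positive gate in your existing files, checking that it's on scale. Dimmer knockdown cells would support this, although stable GFP can understate the difference.
2. Compare debris and cell yields. Heavily infected control cells may have detached and been lost from flow while contributing RNA. Collect floaters next time.
3. Check raw GAPDH Cts, since VSV shuts off host transcription. A later GAPDH in controls would inflate the difference, so rerun the cDNA with 18S if it was random-primed.

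Tomorrow, show percentage, brightness and RNA together. Next time, harvest at 5 to 6 hours to limit spread, and titre overnight supernatants.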